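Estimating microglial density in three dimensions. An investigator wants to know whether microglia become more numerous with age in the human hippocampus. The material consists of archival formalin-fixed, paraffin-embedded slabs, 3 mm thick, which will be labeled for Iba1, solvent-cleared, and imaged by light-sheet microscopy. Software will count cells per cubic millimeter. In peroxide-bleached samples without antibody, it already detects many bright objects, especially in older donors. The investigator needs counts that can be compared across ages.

Most people would first stain the slabs and then remove the false objects, largely lipofuscin, with copper sulfate. Although acceptable for thin sections, this sequence suppresses true labeling in cleared blocks. Dim cells can then fall below threshold, replacing an overcount with an undercount.

Reliable densities depend on quenching before immunolabeling. Wash the bleached slabs twice in PBS, then shake them gently for three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, at room temperature in darkness. Two hour-long PBS washes and an overnight wash complete the treatment. Suppression persists through the subsequent weeks of labeling and clearing. Treat all ages alike, set the detection threshold using no-primary controls, and divide counts by imaged tissue volume.

This order rests on qualitative evidence and has not worked equally well in every laboratory. Before counting, image matched pretreated and untreated pieces at fixed settings. Assess background and background-subtracted cell brightness separately, both superficially and centrally. Only the background should fall.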